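Turbidity assays rank bacteria-bursting enzymes by how quickly they clear a cloudy cell suspension. A weakened variant may do little for an hour and then clear it rapidly, so a run timed for the normal enzyme calls it dead. Any stopping time chosen for a quick performer can turn lateness into apparent inability.

**Exercise.**

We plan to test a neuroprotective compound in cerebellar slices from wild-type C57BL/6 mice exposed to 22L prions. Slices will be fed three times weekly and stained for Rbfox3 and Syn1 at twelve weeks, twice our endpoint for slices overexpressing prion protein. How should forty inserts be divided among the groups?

**Solution.** Before dividing anything, notice that the endpoint comes from a faster system. Overexpressing slices correspond to the normal enzyme, and wild-type slices to the lagging variant. At twelve weeks even untreated tissue may be intact, and no allocation could then reveal protection.

Wild-type CD1 slices with RML prions roughly keep the live animal's timetable. Prion load plateaus near day 77, but neuronal and synaptic loss is detectable only from day 140. Good cultures survive 168 days, so comparisons belong on days 140–168.

For C57BL/6 and 22L, a similar delay is only a suspicion. Look up when those animals lose cerebellar neurons, and pilot harvests every 28 days through that period. Then split the forty inserts equally among infected and mock groups, with and without compound, at the two harvests where untreated infected slices have fallen furthest below mocks.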